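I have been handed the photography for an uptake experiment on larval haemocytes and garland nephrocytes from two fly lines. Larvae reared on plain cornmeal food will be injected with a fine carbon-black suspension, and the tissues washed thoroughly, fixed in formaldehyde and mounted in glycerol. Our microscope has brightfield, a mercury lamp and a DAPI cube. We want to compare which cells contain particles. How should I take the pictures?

Loose particles lying over the cells are the familiar worry, but the washes deal with those, and focusing through each cell will show what is inside.

I am scoring a tracer by its darkness, which can mislead if that darkness depends on previous illumination. In silver-fed larvae, nephrocyte inclusions can stay yellowish and be overlooked until about 10 seconds of UV browns them, probably by reducing silver compounds. Every sample in that assay needs an equal exposure first.

That problem requires a substance whose colour light can change. These larvae receive no silver, and carbon is black from the outset and unaffected by microscope illumination. There is nothing here to develop.

I will use ordinary brightfield and leave the mercury lamp off. I will set up Köhler illumination, choose camera settings on a control without saturating the background, and keep them for both lines. Then I will photograph several focal planes per field and score the coded images.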